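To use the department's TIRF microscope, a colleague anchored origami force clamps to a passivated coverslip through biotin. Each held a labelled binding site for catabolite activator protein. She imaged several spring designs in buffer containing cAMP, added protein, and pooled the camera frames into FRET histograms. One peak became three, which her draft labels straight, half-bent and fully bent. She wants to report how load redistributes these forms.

The half-bent label needs another control. Whatever the detector, a protein-free sample cannot expose a signal that requires both protein and origami.

She should tether the same labelled duplex without origami and image it with and without protein, matching surface, buffer, concentrations, exposure and trace selection. She should also examine cut-spring clamps and other sequences and proteins.

A middle peak missing from the duplex but persisting throughout the protein-containing origami series should be treated as carrier-associated background. She should measure its area in her own normalised histograms where the outer peaks separate well, then lock that value in three-Gaussian fits. Leaving it out can distort neighbouring peaks, while freeing it can swallow real events. The bent fraction is the bent area divided by the bent plus straight areas. Residuals should remain acceptable, and conclusions should withstand plausible changes to the locked value.

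A peak that also occurs on the duplex, or responds systematically to load, must remain unconstrained. It could reflect dye behaviour, a true intermediate or switching within a camera frame.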